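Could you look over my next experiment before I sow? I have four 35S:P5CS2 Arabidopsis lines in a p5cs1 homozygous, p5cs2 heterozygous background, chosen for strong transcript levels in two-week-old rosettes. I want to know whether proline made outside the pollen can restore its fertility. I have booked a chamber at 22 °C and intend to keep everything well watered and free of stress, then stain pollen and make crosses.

Change the watering. From the onset of flowering to the end, give 100 mM NaCl (5.84 g per liter) twice a week, however good the rosettes looked. These transgenes can fall silent at flowering, so unstressed plants may fail simply because they supply no extra proline. Dropping the lines that fade could cost you all four, whereas mild salt can bring floral proline back.

1. Raise wild type, untransformed mutant and each line both salted and unsalted. Salt induces native P5CS1, so make the salted mutant your main comparison.
2. Assay free proline in at least three inflorescence samples per group. Salted transgenics should clearly surpass salted mutants and approach unstressed wild type, or a negative result tells you nothing. This check matters because the regime rests on one group's work.
3. Stain pollen from flowers formed during treatment, reducing the salt if wild-type grains become abnormal.
4. Pollinate wild-type pistils and genotype the offspring. Full rescue lifts p5cs2 transmission from almost zero to half.

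Add a pollen-specific driver as a positive control, and test a tapetum driver before generalizing to all surrounding tissues.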